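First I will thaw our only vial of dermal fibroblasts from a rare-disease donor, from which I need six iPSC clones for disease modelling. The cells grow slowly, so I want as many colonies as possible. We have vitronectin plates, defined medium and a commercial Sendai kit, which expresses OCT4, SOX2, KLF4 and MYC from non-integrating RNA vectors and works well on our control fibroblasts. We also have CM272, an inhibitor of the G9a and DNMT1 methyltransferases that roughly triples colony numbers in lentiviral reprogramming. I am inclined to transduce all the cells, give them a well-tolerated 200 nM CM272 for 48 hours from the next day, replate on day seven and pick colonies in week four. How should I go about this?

Tripling the colonies is attractive with slow cells and one vial, but that gain comes from lentiviral reprogramming, so I need to consider whether it would carry over. Inhibiting G9a and DNMT1 loosens repressive chromatin at pluripotency genes, which should help with either vector. It may also keep integrated lentiviral transgenes from being silenced. Sendai remains as RNA in the cytoplasm, so that second benefit would be lost, though this alone would only shrink the gain.

Direct toxicity seems a minor concern, since 200 nM is well tolerated and the exposure is brief. Lasting methylation changes could matter for disease modelling, but passive loss of methylation requires DNA replication, and slow cells will divide little in 48 hours before reprogramming resets much of their epigenome anyway.

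What else do these enzymes keep silent? They repress endogenous retroelements and interferon-responsive genes. Inhibiting them can produce double-stranded RNA and strengthen antiviral signalling, and relief of G9a repression need not wait for division. Sendai is itself a strong trigger of RIG-I, and its vectors must keep copying and transcribing their RNA to supply the four factors. Dosing from the day after transduction could therefore amplify the interferon response just as they are becoming established, reducing factor expression or killing transduced cells. A lentivirus that has already integrated is much less exposed to this. Tolerance of the drug alone says little about the combination, and treating every cell means a failure might only become clear weeks later, with nothing left to retry.

I would leave out CM272 and use the standard Sendai protocol that works on the control fibroblasts, replating on day seven and picking around week four. I cannot be sure the drug would reduce the yield, but the risk is credible, and six clones need only modest efficiency, since even 0.02 percent of 100,000 cells gives twenty colonies. Before transducing, I would expand the thawed cells briefly and freeze a portion for a second attempt.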